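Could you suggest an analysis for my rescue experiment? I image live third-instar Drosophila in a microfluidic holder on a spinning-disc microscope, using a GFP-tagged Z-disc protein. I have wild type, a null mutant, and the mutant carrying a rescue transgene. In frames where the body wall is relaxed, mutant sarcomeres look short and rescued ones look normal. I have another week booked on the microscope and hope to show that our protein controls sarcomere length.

Sarcomere length tends to rise with body size, even among third instars. If your mutant grows poorly and the transgene restores growth, you could see this whole pattern without the protein controlling sarcomeres at all. You need to compare the three genotypes at equal fibre length.

1. Inspect your crosses for TM6B or any other source of Tubby. Leave those animals out, since the marker shortens sarcomeres, and pick larvae of similar size.
2. Stick to one muscle, such as VL3, with both attachments visible. Take fibre length and Z-disc spacing from the same relaxed frame. Keep restraint consistent, because stretching raises both.
3. Spend the first day plotting spacing against fibre length within each genotype. Not every lab finds the same trend, so you need your own slope. Multiply it by the gap in mean fibre length to estimate the bias.
4. Commit to one window that all three genotypes occupy. A starting point is 400–500 µm, though your holder may call for another. If there is little overlap, collect better-matched larvae rather than extrapolating.
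5. Image spare animals, average the eligible fibres within each, and compare mutant with wild type and rescue with mutant. State how many fibres you dropped.
6. Confirm that retained fibre lengths are balanced. Then fit `sarcomere_length ~ genotype + fibre_length + batch` to the animal averages and test whether the slopes differ. If the defect disappears, size may explain it.
7. Should the mutant be hypercontracted, matching could erase a real effect. Show the results both ways and weigh the larvae.

Even a rescue that survives all this could be indirect. Reduced contraction can lengthen sarcomeres, so record crawling in all three groups. I would also stain some fillets for myosin to see whether the A-band changes along with the I-band.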